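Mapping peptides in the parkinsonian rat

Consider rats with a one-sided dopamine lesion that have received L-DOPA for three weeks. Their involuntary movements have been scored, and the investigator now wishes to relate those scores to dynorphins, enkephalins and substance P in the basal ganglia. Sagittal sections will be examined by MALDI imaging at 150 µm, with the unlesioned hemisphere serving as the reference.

The outcome depends chiefly on inactivating peptidases before the brain is frozen. Cold halts these enzymes only temporarily, and they probably recover when sections are mounted. Snap-freezing can thus cost many intact peptides half or more of their signal, even when begun within a minute. The opposite hemisphere offers no remedy if striatal enkephalin has faded from both.

Preheat a conductive stabilizer to 95 °C. Enclose the intact, freshly removed brain in its holder, apply vacuum, and start the structure-preserving fresh-tissue program within a minute of decapitation, timing all rats alike. Once the full cycle has heated the core, freeze the specimen and hold it at −80 °C. The resulting slight distortion is tolerable at this pixel size. Normalize spectra by their root mean square.

Because the benefit varies and has been measured in few animals, confirm it locally against snap-frozen tissue. In each structure, compute the ratio of dynorphin A(2–8) to dynorphin A(1–8). True protection diminishes the fragment while strengthening its parent.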